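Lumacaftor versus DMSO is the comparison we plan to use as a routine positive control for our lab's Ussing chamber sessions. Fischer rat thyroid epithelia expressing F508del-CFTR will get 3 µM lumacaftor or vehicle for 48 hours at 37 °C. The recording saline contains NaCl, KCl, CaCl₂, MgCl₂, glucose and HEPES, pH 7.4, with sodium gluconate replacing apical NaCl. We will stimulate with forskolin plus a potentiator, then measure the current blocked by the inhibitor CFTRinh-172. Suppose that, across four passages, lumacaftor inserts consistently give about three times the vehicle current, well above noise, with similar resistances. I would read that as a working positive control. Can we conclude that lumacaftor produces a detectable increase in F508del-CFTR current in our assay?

I need chloride to cross from the basolateral bath to the apical one through rescued CFTR. Replacing apical NaCl with gluconate supplies that gradient, and forskolin plus potentiator should open whatever channels have reached the surface. The saline has no bicarbonate, but a gradient-driven chloride current doesn't require it. Both groups are incubated at 37 °C, so low-temperature rescue cannot explain a difference.

Where else could chloride go? It can leak between cells, and gluconate binds some apical calcium, which might loosen junctions. However, both groups see the same solutions, their resistances are similar, and a steady leak drops out when I take the inhibitor-sensitive difference. The junction potential from the asymmetric baths is also shared, so it can't create a threefold ratio.

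Could another channel carry the current? CFTRinh-172 isn't perfectly selective, but FRT cells have little native cAMP-activated chloride conductance, so current blocked after this stimulation is reasonably assigned to the expressed CFTR. Incomplete block, or a basolateral membrane that limits chloride entry, would tend to shrink the measured response.

Could the rescued protein be lost before I read it? Prolonged exposure to some potentiators destabilises corrected F508del, but here the potentiator is added acutely to both groups. Any loss after lumacaftor washout would also reduce the difference, and the supposed signal is already well above noise. The vehicle inserts account for DMSO, and consistency across four passages makes a lucky batch implausible.

None of these gives me another way to get the result, and the claim asks only for a detectable increase under these conditions. With those data, I would conclude that lumacaftor increases F508del-CFTR current in this assay and adopt it as the routine positive control as planned.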